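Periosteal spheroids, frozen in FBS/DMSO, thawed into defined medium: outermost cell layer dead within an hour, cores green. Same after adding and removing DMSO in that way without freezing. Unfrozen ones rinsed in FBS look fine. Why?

This looks like shock from losing DMSO and serum protein at once. Your unfrozen DMSO control shows that ice isn't needed, and the FBS rinse clears serum exposure and ordinary handling. In defined medium, water rushes into the loaded surface cells faster than DMSO can leave, while the core is protected by slower diffusion. The sudden fall in oncotic pressure (the osmotic pull of proteins) may also injure them, though that's unproven.

I'd try these changes in order:

- Remove the DMSO first, then the protein. Wash each 1 mL in 10 mL of warm, DMSO-free 90% FBS, give five minutes each in 50% and 10% FBS, then wash into defined medium. If you need to stay defined, try stepping down albumin, but validate it against serum.
- Remove the DMSO gradually, through 5%, 2.5% and 0% if you started at 10%, for about five minutes each, keeping serum high. Including 0.1 to 0.2 M sucrose, then washing it out last, limits swelling further.
- Soften the loading, in case shrinkage or DMSO toxicity contributes. Add cold, premixed double-strength freezing medium dropwise and limit equilibration to about 15 minutes. Never add neat DMSO to the spheroids.

You can settle it in an afternoon without freezing anything. Compare abrupt and stepwise DMSO removal, each in defined medium or in 90% FBS followed by the serum steps, and repeat the live/dead stain at one hour. Rescue by serum alone points to protein loss. If all four still have dead rims, change the loading or try 5% DMSO from a fresh bottle.

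Confirm the best version on a frozen vial, checking again at 24 hours for delayed death. Your existing stock may well be fine with a gentler washout.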